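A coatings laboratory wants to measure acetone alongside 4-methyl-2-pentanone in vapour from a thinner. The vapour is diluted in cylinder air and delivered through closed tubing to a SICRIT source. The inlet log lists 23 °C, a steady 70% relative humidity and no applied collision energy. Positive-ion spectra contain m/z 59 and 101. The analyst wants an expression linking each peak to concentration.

Hastily dismissing m/z 59 as a fragment of the branched ketone would wrongly remove acetone from the result. Such fragmentation is a real concern at a few ppm of water, and the energetics show why.

The reaction BH⁺ + M → MH⁺ + B releases PA(M) − PA(B), where PA is proton affinity. Small ketones have values around 810–840 kJ/mol. In very dry gas the donor can be m/z 29, probably N₂H⁺. Subtracting nitrogen's 494 leaves roughly 320–350 kJ/mol, enough to cleave the ion.

Here, however, 70% relative humidity at 23 °C means about 2% water, thousands of times more. The donors are H₃O⁺ and its hydrates. Subtracting water's 691 leaves about 120–150 kJ/mol, and less for the hydrates, so each ketone mainly stays whole.

The usual calibration follows. While reagent ions are not depleted, MH⁺ forms in proportion to the concentration of M. Therefore, concentration = (signal − blank) / calibration slope. Use 59 for acetone and 101 for 4-methyl-2-pentanone, measuring each slope with standards at the same humidity and staying within the linear range.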